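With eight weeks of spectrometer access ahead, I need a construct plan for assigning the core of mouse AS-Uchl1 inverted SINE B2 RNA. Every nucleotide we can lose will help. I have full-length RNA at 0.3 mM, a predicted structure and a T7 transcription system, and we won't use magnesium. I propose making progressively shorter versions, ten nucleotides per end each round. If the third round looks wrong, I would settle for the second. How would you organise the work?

Plan to continue beyond that third round. Without magnesium, this RNA loses native core pairing when 30 nucleotides are removed from each end, but regains it with further 3′ trimming. Settling for round two would leave you assigning nearly 40 extra nucleotides.

1. Record the parent's 1D imino proton spectrum, which reports base pairing, and its 2D imino NOESY, which links neighbouring pairs. Use 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O at 298 K. The core gives fewer signals in near-neutral phosphate and no noncanonical pair signals in alkaline Tris-borate.

2. Make the versions lacking 10, 20, 30 and 40 nucleotides per end together. Include any nucleotides added during transcription when recording their boundaries.

3. Overlay each 1D spectrum on the parent's, using the same conditions and 0.3 mM RNA. A fragment passes if it retains the core peaks and gains none. Use NOESY assignments to decide whether missing peaks belong to deleted or disrupted pairs. Your prediction cannot be the judge, since predictions for this RNA misdraw a hairpin and include a stem that NMR does not detect.

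4. Test failures for dimers by dilution or on a native gel. Annealing does not change this RNA's spectra.

5. Move each end separately around the failed fragment, making both longer and shorter versions. Begin by holding the 5′ cut at 30 and shortening the 3′ end.

6. Scan between neighbours that differ, finishing with single-nucleotide steps. One 3′ nucleotide beyond the restored core introduces non-native signals, and two nearly erase a distant hairpin's signals. Equal sensitivity at the 5′ end has not been established, so overlay any new cut there too.

7. Overlay the shortest passing fragment's NOESY on the parent's. When the core connections agree, commit your remaining instrument time to that construct.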